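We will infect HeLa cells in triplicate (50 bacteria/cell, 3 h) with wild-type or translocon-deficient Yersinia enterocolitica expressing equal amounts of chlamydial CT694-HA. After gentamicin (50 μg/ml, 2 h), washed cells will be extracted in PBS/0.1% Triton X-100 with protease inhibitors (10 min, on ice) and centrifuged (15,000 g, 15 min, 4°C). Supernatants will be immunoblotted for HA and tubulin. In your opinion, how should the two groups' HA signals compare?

This comparison depends on the difference between secretion and translocation. CT694 is a chlamydial type III effector that the Yersinia machinery can recognise. Both strains can export it, but only the wild type makes the YopB/YopD pore needed to deliver it across the HeLa membrane. Protein that the mutant releases into the medium should largely disappear with the washes.

Could the extraction release CT694-HA from bacteria still attached to or inside the cells, making the groups look alike? That would require substantial bacterial lysis. Ten minutes in 0.1% Triton on ice opens the HeLa plasma membrane, but the Yersinia outer membrane resists such mild treatment, particularly without EDTA or lysozyme. Gentamicin kills extracellular bacteria while leaving them largely intact, so they and their undelivered protein will pellet at 15,000 g. With equal expression and inocula, any slight leakage should contribute a similar faint background to both groups.

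The supernatant therefore mainly reports protein delivered into host cells. CT694 associates with host membranes, so recovery need not be complete, but that would not reverse the comparison. Tubulin will show whether extraction and loading were comparable across the triplicates.

**Expect a clear CT694-HA band with wild-type infection and little or none with the translocon-deficient strain**, alongside similar tubulin bands, indicating translocon-dependent delivery into HeLa cells.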